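Below 100°C, pure poly(lactic acid) grows disordered crystals. Add polyethylene glycol as a softener, and ordered crystals, which take more heat to melt, can grow instead. An analyst who keeps the pure-polymer rule divides by too small a reference heat and overstates crystallinity. The rule described one composition, and was mistaken for a description of all.

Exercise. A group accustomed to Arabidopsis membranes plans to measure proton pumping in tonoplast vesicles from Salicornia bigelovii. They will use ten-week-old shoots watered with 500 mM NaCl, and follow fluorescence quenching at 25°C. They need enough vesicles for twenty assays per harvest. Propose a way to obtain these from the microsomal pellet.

Solution. Experience is being transferred to a material of different makeup, where familiar values tend to be assumed instead of measured. Arabidopsis corresponds to the pure polymer, and "tonoplast floats on 22% sucrose" to the temperature rule. Following it would underestimate the vesicles' density and sacrifice most of the harvest.

It is a particular fact about these shoots, with no proven explanation, that their tonoplast bands deeper, at an estimated 26–31% (w/w) sucrose. It therefore cannot be picked out simply as the lightest membrane. First run a continuous 20–45% gradient at 100,000 × g and 4°C for about 14 hours. Find V-ATPase among twelve fractions of measured density, checking for contaminating membranes, and make preparative steps that straddle its peak. Pumping in such fractions is untested, so look for bafilomycin-sensitive quenching that ammonium reverses in the vesicles collected between the steps.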